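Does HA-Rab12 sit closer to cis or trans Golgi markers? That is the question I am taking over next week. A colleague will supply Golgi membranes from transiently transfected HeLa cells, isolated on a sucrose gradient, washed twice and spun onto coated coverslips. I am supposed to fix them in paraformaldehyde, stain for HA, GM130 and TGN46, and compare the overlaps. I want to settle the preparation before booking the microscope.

These images will come from antibodies binding whatever is on the coverslip when the fixative arrives. With whole HeLa cells, that includes the cytosol, and overexpressed HA-Rab12 looks diffuse, presumably because unbound molecules drown out the Golgi signal. For those I would use cold digitonin and a wash before fixing, then check against a marker and directly fixed cells, as the outcome isn't uniform across labs.

My material, though, will be isolated, washed membranes. The gradient and washes will already have taken the cytosol away, and there is no enclosing plasma membrane to open. A detergent step beforehand would only add handling and a chance of losing sample.

I do need single-stained coverslips to check bleed-through, and membranes from untransfected cells for HA background. I'll keep acquisition settings constant and describe the result as the distribution of Rab12 that stays on isolated Golgi. I'll fix the membranes directly, stain as proposed and book the microscope.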